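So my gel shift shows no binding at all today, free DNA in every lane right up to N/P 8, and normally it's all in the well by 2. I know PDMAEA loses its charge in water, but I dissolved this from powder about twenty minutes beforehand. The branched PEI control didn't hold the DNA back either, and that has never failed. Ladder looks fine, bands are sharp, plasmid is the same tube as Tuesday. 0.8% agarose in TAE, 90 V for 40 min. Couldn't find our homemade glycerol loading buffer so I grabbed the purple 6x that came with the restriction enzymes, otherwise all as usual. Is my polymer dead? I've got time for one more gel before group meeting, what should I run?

Your polymer is almost certainly fine, and the loading dye is the likely culprit. The standard purple 6x supplied with NEB restriction enzymes contains SDS, which binds polycations and strips them off DNA. That would explain why PEI failed too, whereas PDMAEA hydrolysis wouldn't, and twenty minutes in water is too short to wipe out binding anyway. Check the tube, as the SDS-free version says so on the label.

For your last gel, load with plain glycerol. Make 30% in water and add 2 µL per 10 µL of sample. You don't need dye in the samples, since the ladder lane will show you the front. If you can't find glycerol, 40% sucrose works just as well.

Make fresh complexes with your usual amount of DNA and incubation time. Run the ladder, DNA alone, PDMAEA at N/P 0.5, 1, 2, 4 and 8, and PEI at a ratio that always works, all with glycerol. Then add two lanes with the purple dye, one PDMAEA at N/P 8 and one PEI, split from the same tubes as their glycerol partners. Put those at the far end with an empty lane between, use fresh TAE, and keep 0.8%, 90 V and 40 minutes. If you're short of wells, drop N/P 0.5 and 4.

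I expect retention by N/P 2 with glycerol and free DNA in both purple lanes, which gives you your binding curve and the explanation on one slide. If both polymers still fail with glycerol, look at what they share, starting with the N/P calculation and the complexation buffer. Only if PEI recovers and PDMAEA doesn't would I suspect the powder, and then a quick proton NMR in D2O will show whether there is free dimethylaminoethanol.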